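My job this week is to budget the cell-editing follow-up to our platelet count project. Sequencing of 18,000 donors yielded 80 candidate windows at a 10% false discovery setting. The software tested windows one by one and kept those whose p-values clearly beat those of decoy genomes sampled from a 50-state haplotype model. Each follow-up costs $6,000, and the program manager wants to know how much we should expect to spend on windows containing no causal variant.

Most people would multiply 80 by 0.1 and allow for eight dead ends, or $48,000. That could be too little. Our decoys are hidden Markov model knockoffs, which can exceed the target when judged by marginal p-values, despite the 50 states and even among common variants. A likely cause is that real null windows pick up more signal from causal neighbors than their decoys do. No general correction factor exists, so I should rebuild the list with better-calibrated sequential regression knockoffs before pricing it.

1. I will group tightly linked variants and treat each group as one inseparable lead.
2. Taking variants in order, I will regress each dosage on nearby correlated variants outside its group and any knockoffs they already have, then add shuffled residuals to the fitted values.
3. I will build five sets jointly, making the list more stable.
4. I will calculate T = −log10(p) the same way for all six versions of each window, with ancestry principal components to handle stratification.
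5. Each margin will be the top T minus the median of the remainder. With R real winners and K knockoff winners among margins of at least t, I will keep real winners at the lowest t giving (1 + K)/(5 × max(1, R)) ≤ 0.1.

The budget depends most on testing this generator with this score. After confirming that between-group correlations persist when one variant is swapped for its knockoff, I will plant realistic causal effects in our donors' genotypes to create hundreds of traits. For each full run I will record the fraction of selections without a causal variant, or zero if nothing is selected, and then average. Permuting platelet counts would erase the very signal that leaks. I will examine several distance tolerances, since editing beside a true locus can still waste an experiment.

If the target holds, my rough allowance is 0.1 × the new list size × $6,000. If we must keep the original 80, I will use that pipeline's simulated rate and state the effects I assumed.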